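Antibody depletion is meant to reveal whether T cells help mice survive an infection. Oddly, removing either the CD4 or the CD8 subset can cost lives when removing both scarcely does. One unproven explanation is that each subset keeps the other from injuring tissue.

Yeast display is meant to present a receptor fragment, properly folded, on the cell surface. A fragment that keeps a greasy stretch from beside the membrane can do much worse than a shorter one, probably because that stretch causes clumping within the cell.

The biology differs, but each time an incomplete removal produces a fault that a larger removal relieves.

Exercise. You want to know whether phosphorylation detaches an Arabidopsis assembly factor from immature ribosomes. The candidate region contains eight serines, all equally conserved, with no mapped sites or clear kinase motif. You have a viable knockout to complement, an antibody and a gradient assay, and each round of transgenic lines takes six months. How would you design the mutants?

Solution. You must choose how much of a region to disable, and the largest change need not give the largest effect, because what remains may be what causes the fault. Here the unmutated serines stand where the remaining T cells and the greasy stretch stood: they might anchor a factor that has lost its release signal. An eight-alanine line could lose anchor and signal together, look healthy, and falsely rule out phosphorylation.

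Such masking is known from one yeast factor, probably through weakened binding, so in plants it is a possibility to test. Make partial and full mutants in the same round. Ordinarily you would favour the kinase-consensus serines, but none stands out here. Change serines one to four, five to eight, three to six, and all eight. Compare growth and gradients with wild type and the knockout, and follow up the strongest retention even if the full mutant is normal.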